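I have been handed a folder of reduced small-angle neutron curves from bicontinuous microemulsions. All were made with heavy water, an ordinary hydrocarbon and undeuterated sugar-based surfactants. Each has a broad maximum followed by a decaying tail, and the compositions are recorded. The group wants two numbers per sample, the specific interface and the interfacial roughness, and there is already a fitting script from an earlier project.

I expect the script uses I = Kq⁻⁴exp(−q²t²), which assumes one smeared step between oil and water. Hydrated sugar heads may add a film-like q⁻² contribution that offsets the damping. The mechanism is unproven, but I could get an attractive fit with too little roughness and too much area.

My first real decision is therefore whether each curve has a Porod region at all. I will pin down the background separately, subtract it, fit provisionally and inspect q⁴exp(q²t²)I. A hump that persists as I vary the background and t disqualifies the fit.

I also need a yardstick that does not depend on K, which rules out K/(2πΔρ²). A Teubner–Strey peak fit gives me the period d and correlation length ξ. With φ as oil's share of oil plus water, I can compare S/V = πφ(1−φ)K/∫q²I dq against the geometric estimate 14φ(1−φ)/d. A sizeable excess would suggest inflation.

The group will get d and ξ throughout, apparent S/V and t where there is a plateau, and an explained blank elsewhere.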